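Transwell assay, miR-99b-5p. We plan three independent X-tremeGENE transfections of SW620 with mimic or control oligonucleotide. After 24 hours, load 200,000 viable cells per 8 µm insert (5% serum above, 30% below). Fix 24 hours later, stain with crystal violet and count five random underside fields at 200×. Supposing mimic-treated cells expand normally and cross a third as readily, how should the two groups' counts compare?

Underside counts reflect both how many cells are present and how readily they cross. A mimic that slowed division or killed cells could lower the count without affecting migration. Here, however, both groups start with 200,000 viable cells and the mimic-treated cells expand normally, so any growth during the 24 hours on the insert is shared and cancels in the ratio. Both also face the same serum gradient.

Average the five fields for each insert, and compare groups with the three transfections as replicates. Mimic inserts should show about one third as many stained cells per field as controls, a reduction of roughly 67% that reflects reduced migration.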